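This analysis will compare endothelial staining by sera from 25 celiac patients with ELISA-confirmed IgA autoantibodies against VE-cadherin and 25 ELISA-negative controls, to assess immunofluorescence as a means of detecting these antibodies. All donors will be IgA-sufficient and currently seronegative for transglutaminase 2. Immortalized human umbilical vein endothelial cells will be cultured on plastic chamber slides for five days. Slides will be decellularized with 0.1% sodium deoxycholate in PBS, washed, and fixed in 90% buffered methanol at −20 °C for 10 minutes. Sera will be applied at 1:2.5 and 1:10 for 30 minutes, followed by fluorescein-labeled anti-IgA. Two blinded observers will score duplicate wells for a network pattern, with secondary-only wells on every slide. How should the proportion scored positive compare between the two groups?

The groups can differ on the intended basis only if VE-cadherin remains on the slide when serum is applied. Five days of culture should produce both VE-cadherin-rich junctions and an underlying extracellular matrix, but these respond very differently to deoxycholate.

One concern is that the detergent could disrupt the matrix network. Assembled fibronectin fibrils are characteristically insoluble in deoxycholate at concentrations well above 0.1%, so the network should largely survive gentle handling. Such a preparation suits a matrix-bound antigen such as transglutaminase 2, which associates with fibronectin.

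VE-cadherin, however, is a transmembrane protein of cell-to-cell junctions, anchored inside the cell through catenins. Decellularization dissolves the membranes and removes the cells that carry it, and subsequent methanol fixation cannot recover it. Traces might persist in cell remnants, but detection would require enough organized antigen to give a recognizable pattern above the background from concentrated serum. That is unlikely after effective decellularization. The junctional honeycomb of an intact monolayer is also a different structure from the fibrillar network left behind.

The proportion scored positive should therefore be low, probably near zero, and similar in both groups. All donors lack the transglutaminase 2 antibodies that would otherwise stain this matrix, and occasional positives, especially at 1:2.5, would more likely reflect nonspecific binding or other matrix reactivities. This result would neither contradict the ELISA nor show that immunofluorescence cannot detect these antibodies, and secondary-only wells would not reveal the missing antigen. The assay should instead use fixed, intact confluent monolayers, scored for junctional IgA that colocalizes with a reference VE-cadherin antibody. Staining intact and decellularized wells with that antibody first would confirm the loss before any patient serum is used.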